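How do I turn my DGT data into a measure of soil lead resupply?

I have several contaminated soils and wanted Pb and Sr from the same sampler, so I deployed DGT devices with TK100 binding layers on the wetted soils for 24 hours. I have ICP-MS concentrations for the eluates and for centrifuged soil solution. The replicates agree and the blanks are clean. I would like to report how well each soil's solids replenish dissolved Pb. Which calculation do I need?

You need the ratio R, but it should come from Chelex samplers.

R describes resupply only if the device does nothing to the soil except remove metal. TK100 contains an acidic extractant that gives up protons as it binds cations. That acid can free sorbed Pb, which the sampler then collects. Expect DGT concentrations and R values roughly three to ten times those from Chelex, with the largest excess likely in weakly buffered soil. Even calcareous soil can be affected. Blanks and replicates won't reveal this, because blanks touch no soil and every replicate shares the bias.

1. Deploy Chelex and TK100 devices on fresh portions of each soil, matching moisture, temperature and time. Measure soil solution Pb too.
2. Find the bound mass, M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the binding layer and eluate, and fe is the recovery for that resin and the eluate fraction you analysed.
3. Calculate cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D is the diffusion coefficient, A is window area and t is time.
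4. Calculate R = cDGT/csolution for each resin.
5. If TK100 is clearly higher, interpret the Chelex value. An R near 0.2 means limited resupply. An R above 1 signals mobilization once measurement errors are excluded, but a value below 1 can also be inflated.

If you can't redeploy, report your present values as upper bounds. Don't divide by a fixed factor, since the excess varies with the soil.

Acidification is the likely explanation, though it hasn't been confirmed at the soil interface. You can check by comparing pH at the sampler face with bulk pH and measuring the soil's acid buffering.

Keep TK100 for your Sr, which Chelex badly underestimates, and for isotope ratios. If your Pb has mixed sources, first confirm that both resins give the same ratios.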